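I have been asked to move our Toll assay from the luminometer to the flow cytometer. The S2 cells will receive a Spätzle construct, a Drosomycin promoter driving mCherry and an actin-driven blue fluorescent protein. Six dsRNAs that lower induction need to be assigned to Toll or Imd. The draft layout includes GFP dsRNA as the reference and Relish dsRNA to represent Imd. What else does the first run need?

I need to replace Relish as my negative control. Spätzle induction of this promoter in S2 cells requires both Relish and Dorsal, even though the upstream Imd components tested are dispensable, and changing detectors will not alter that. I will assign pathways using the adaptors. MyD88 knockdown should bring red-to-blue fluorescence near the uninduced level, while Imd knockdown should spare it. That Imd dsRNA must also suppress an Attacin A response to heat-killed E. coli. Labs disagree about the Relish requirement, so I will test all four knockdowns in our stock first.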